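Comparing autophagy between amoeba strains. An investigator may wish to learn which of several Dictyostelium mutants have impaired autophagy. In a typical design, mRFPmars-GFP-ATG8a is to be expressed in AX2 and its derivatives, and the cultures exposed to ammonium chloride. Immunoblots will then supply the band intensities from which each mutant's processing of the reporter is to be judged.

Cleavage assays conventionally measure free GFP, but here that fragment is undetectable even in wild type. The product is instead an RFP-GFP fusion, whose abundance falls in cells lacking ATG12 or ATG16. A free-GFP measurement conceals this defect.

The fusion is thought to persist after autolysosomes remove ATG8a. Cleavage at other sites or during sample preparation remains possible and would, if predominant, weaken the band's value as a measure of autophagy.

A workable protocol uses two rounds of 100 mM NH4Cl, two hours per round, followed by a blot spanning 20–100 kDa. Antibodies to GFP and RFP should recognise both the fusion, at about 54 kDa, and its precursor, at about 70 kDa. Of the two, only the precursor should bind anti-ATG8a. The anti-GFP ratio fusion / (fusion + precursor) offers a relative, though unvalidated, index.

Other constructs and treatments need their own controls before a fragment is chosen. With this combination, score RFP-GFP in each mutant against wild-type and known autophagy-deficient cells handled in exactly the same way.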